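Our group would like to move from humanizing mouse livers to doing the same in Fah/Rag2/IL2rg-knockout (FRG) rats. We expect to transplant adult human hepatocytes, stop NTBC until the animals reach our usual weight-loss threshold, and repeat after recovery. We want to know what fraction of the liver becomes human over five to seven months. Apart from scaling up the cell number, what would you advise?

I would replace the on-off cycling, since most rats with human grafts die within five months on it. Rescue may simply come too late. Failure is rapid, and informal observation of moribund rats suggests that weight reflects liver injury badly.

Keep some NTBC in the water at all times, alternating 0.2 mg/L for seven days with 5 mg/L for four. Begin one week before transplantation, and never skip recovery, because the low dose alone gives a median survival of only about three weeks. Also give retrorsine, 30 mg/kg intraperitoneally, two weeks before your intraportal dose of 2.5 million cells.

Together these measures keep most recipients alive for five months, and grafts that take reach about 30% by month seven. I can't tell you how much each measure contributes, or vouch for more than one FRG line.

Your first job is therefore a small two-month run without cells. Take daily weights, check ALT and AST at every changeover, and agree humane rescue criteria beforehand. Move to five-day injury phases if rats need early rescue. Otherwise, once injury is confirmed, order the hepatocytes.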